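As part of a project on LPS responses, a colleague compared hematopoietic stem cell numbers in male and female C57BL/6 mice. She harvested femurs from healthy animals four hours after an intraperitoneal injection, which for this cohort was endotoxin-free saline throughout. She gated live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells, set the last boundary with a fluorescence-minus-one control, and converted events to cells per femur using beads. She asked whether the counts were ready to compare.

They are. Requiring CD201 becomes misleading after an inflammatory stimulus such as LPS, which lowers the marker within hours and makes stem cells appear to vanish. In that case, one stops at the Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ gate and describes CD201 separately.

Every animal here received only clean saline, so neither sex had a challenge that would suppress the marker. She should keep her gate, compare the counts with each mouse as one replicate, and label the result as phenotypic CD201⁺ stem cells per femur.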